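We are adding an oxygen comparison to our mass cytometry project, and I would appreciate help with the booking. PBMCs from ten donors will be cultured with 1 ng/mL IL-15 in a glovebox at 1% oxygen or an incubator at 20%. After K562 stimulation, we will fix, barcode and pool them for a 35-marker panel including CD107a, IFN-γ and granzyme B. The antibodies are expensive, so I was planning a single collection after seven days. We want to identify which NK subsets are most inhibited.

Spend the large panel on day 3. Metal-tagged antibodies measure the same biology as fluorescent ones, and that biology shifts during the week. NK cells in the incubator proliferate, apparently giving up IFN-γ production as they go, while those in the glovebox mostly remain undivided. On day 7, you could find no CD107a deficit and an IFN-γ advantage in hypoxia. The subsets that divide most readily might even appear the most resistant.

Start with an inexpensive fluorescence pilot in three donors, sampling days 3 and 7. Support for this schedule is narrow and comes from pressurized cultures, which may degranulate more, so confirm that your glovebox gives early suppression.

For the main experiment, seed unfractionated PBMCs. Enriching NK cells beforehand would save acquisition time, but would probably remove the difference you want to map. Label a portion with a division dye before seeding so that you can read it on a conventional cytometer.

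On day 3, add K562 cells for five hours, working inside the glovebox for the hypoxic samples. Give every donor and oxygen condition its own unstimulated well. Then fix, barcode and pool as planned.

Define subsets without using CD107a or IFN-γ. Within each subset and donor, calculate the following from the percentages of positive cells:

Ratio = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

Rank subsets by how far they fall below 1, and display both net responses so that a weak control is visible. If any subset makes more IFN-γ in hypoxia, gate it in the dye-labeled sample and compare equal generations. A narrowing difference suggests that division is responsible.

If you also want a one-week endpoint, use a target death assay. Impaired killing lasts through day 7 even though degranulation no longer reveals it. Your granzyme B channel can support that finding, but cannot establish killing by itself.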